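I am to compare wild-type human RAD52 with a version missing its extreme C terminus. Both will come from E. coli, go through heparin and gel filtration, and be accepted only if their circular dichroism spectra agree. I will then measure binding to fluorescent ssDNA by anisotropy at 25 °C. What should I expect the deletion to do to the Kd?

Gross misfolding is the obvious worry, but the spectra will screen for that. What bothers me more is that I am altering a subunit and measuring a whole population of assemblies. If a chain can assemble in two ways with different activities, a mutation can move the average just by changing their proportions.

RAD52 can form both open and closed rings, alike by SDS-PAGE, intact mass and circular dichroism, and I can't count on gel filtration to part them. Closed rings can bind ssDNA roughly tenfold more weakly, and this deletion can favour them. So I might see a Kd several times higher and credit the tail with gripping DNA, even if the mutant's open rings bind normally.

Labs disagree about whether both forms appear, so I need to look at my own material. I'll run each preparation on Resource S in 25 mM HEPES pH 7.0 with reductant, from 0.2 to 0.6 M NaCl. Open rings should elute first, but the deletion may change the charge, so I'll identify the peaks by electron microscopy class averages. If both are there, I'll pool them separately and compare open with open before giving the tail any role in binding.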